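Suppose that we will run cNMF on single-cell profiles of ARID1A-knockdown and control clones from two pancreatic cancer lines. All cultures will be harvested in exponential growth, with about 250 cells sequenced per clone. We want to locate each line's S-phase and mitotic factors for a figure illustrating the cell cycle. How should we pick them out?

Too few dividing cells would be the usual concern, but exponential growth removes it.

Selecting by an expected signature is risky when some true targets lack it. Gating mouse Thetis cells on the marker RORγt, for example, misses many in a subset that barely expresses it. Likewise, enrichment filters can discard a real factor after ARID1A knockdown, one whose cells vary without sharing any state.

Such losses require an atypical class among the things sought, and here there is none. Replication and mitosis use conserved, well-annotated genes expressed together, and a factor without them would not be a cell-cycle factor. Compare each factor's top genes with standard S and G2/M lists, choose the clear matches, and pair them across lines by gene overlap.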